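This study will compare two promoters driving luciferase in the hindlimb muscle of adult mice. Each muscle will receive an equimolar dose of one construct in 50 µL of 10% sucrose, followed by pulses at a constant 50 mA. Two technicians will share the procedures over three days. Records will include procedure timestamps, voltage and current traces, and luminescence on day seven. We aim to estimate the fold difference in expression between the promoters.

The interval from injection to pulse must be controlled before group means can be interpreted. Sucrose raises the field by lowering conductance, but approximately 40% of that decrease is lost after one minute and the remainder by five. Because a minute can reduce expression by about half, unequal handling could pass for a twofold promoter effect despite identical currents.

1. **Establish the reference.** We will calculate G_baseline = I/V in uninjected muscle with the study's electrodes and pulse settings. Saline-injected muscle is unsuitable because saline increases conductance.

2. **Check the time course.** Evidence for the recovery rate is limited, and a late rise above baseline is less certain still. A pilot will measure conductance and expression at delays of zero, one and five minutes in separate muscles.

3. **Prepare before injecting.** Electrodes will be mounted on the needle and the stimulator armed with about twice the baseline voltage available. A baseline of 1.0 mS calls for about 100 V.

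4. **Pulse immediately.** This is the principal control. Technicians will inject, center the electrodes in the bolus and fire without pause, recording the interval and holding it constant. Constructs will be balanced across technicians and days.

5. **Estimate the field.** We will compute G_pulse from delivered current and measured voltage, then take G_baseline/G_pulse as the relative field. This ratio assumes fixed geometry and is approximate because electrode interfaces also affect conductance.

6. **Flag doubtful deliveries.** Ratios of one or less will count as no gain and prompt a review of timing, placement and leakage, blind to luminescence.

7. **Handle unavoidable delays.** If a wait proves necessary, both groups will share it. We will choose the current as I = V_target × G_delay, using conductance measured at that delay.

8. **Compare promoters.** We will model log luminescence by construct, technician and day, accounting for muscles from the same mouse. We will report the fold difference and confidence interval with and without flagged muscles, alongside each group's delays and field ratios.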